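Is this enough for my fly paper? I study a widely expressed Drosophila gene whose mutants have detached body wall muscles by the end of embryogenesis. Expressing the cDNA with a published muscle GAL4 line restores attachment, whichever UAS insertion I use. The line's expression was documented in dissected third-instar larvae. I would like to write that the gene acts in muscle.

**Best answer:** Not yet. Attachments form in embryos, where your driver might also supply tendon cells, and every UAS insertion shares that driver. Worms offer a precedent for such expression: the "excretory-specific" pgp-12 and glt-3 promoters also label other embryonic tissues.

Cross your line to a reporter and examine whole embryos before and during attachment. Then confirm with a driver that is clean throughout that period, or deplete the protein only in muscle. If you use a degron, include tagged animals without the driver. Meanwhile, write "consistent with action in muscle."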